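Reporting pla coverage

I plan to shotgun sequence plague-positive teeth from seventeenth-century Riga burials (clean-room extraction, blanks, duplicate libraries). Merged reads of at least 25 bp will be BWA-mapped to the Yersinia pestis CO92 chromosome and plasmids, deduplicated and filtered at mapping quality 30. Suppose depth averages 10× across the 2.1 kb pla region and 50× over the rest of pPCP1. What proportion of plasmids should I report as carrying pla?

Shotgun depth is roughly proportional to the number of template copies. Every pPCP1 molecule contributes to backbone coverage, while only those retaining pla contribute to that region, so the ratio of the two depths estimates the fraction carrying it.

Could short ancient reads and the mapping filter create the dip? Filtering at quality 30 removes reads from repeats, such as the plasmid's IS100 element, but the pla region is essentially unique in the reference and should keep its reads. Take both depths over uniquely mappable positions, as usual. Base composition and damage make coverage uneven, but are unlikely to cause a fivefold drop sustained over 2.1 kb. At 10×, that region also represents roughly 400 reads of 50 bp, so sampling noise is modest.

Report that about 20% of pPCP1 copies carry pla (10/50), with about 80% lacking the region. Give this as a coverage-based estimate for the plasmid population in the tooth, since depth cannot show whether the two forms shared cells or occupied different bacteria.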